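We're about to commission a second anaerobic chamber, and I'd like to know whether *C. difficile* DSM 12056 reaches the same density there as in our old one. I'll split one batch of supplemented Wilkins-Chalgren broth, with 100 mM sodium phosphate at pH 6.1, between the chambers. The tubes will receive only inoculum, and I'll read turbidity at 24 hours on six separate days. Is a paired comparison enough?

A turbidity reading comes from light scattered by the cells that have accumulated, so it reflects both the medium and the incubation conditions. With one medium batch split between chambers, a consistent difference points to the incubation conditions.

Strong phosphate does complicate things when you are measuring the effect of an added organic acid. Around this pH, it makes an otherwise tolerated dose of succinate strongly inhibitory and deepens inhibition by propionate, so those experiments need several buffer concentrations. Your tubes receive only inoculum, however, and 100 mM phosphate by itself does not reduce this strain's turbidity in this broth at pH 6.1. You have no acid effect to misattribute.

Pre-reduce the broth for the same time in both chambers, inoculate from one starter each day, and read all tubes on one instrument against uninoculated medium. Average the replicate tubes, calculate each day's difference between chambers, and report the mean difference with its 95% confidence interval. Choose beforehand how large a difference you could accept.

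Keep your single buffer and run the paired comparison. If the interval falls within your limits, accept the new chamber.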